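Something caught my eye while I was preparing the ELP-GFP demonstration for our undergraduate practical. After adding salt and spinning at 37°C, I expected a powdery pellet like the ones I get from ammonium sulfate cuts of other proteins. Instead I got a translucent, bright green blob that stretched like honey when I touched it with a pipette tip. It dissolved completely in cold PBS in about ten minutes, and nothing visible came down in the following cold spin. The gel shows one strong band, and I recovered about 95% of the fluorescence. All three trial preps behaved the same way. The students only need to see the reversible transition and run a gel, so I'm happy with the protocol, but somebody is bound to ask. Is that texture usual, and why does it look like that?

Yes, that texture is entirely usual, and it's just what a good ELP prep looks like. Above its transition temperature, an ELP separates into two liquids, a dilute one and a dense, protein-rich one called a coacervate. The cloudiness you see on warming is a mist of tiny coacervate droplets, and spinning merges them into one blob.

Each thing you noticed follows from that:

- It stretches like honey because the ELP chains stay flexible and disordered, with plenty of water between them, often half the weight or more. They stick to each other through weak, short-lived contacts, so they can slowly slide past one another.
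- It's translucent because the merged droplets leave few surfaces to scatter light. A typical ammonium sulfate pellet consists of countless small particles that don't fuse, so it looks chalky.
- It's bright green because the GFP is concentrated and still folded. The ELP does the separating and the GFP is carried along.
- It redissolves in cold PBS because cooling and diluting the salt make it favourable for water to surround the chains again.

For the students, I'd say that it's like oil separating out of a shaken salad dressing, except that this oil is a water-rich protein liquid that mixes back in when cooled. Cells use similar liquid phase separation to form compartments such as nucleoli, and tropoelastin coacervates on its way to becoming the elastic fibres in their own skin and arteries.

With 95% recovery and one strong band in a reproducible prep, I'd leave the protocol alone. On the day, have them pour off the supernatant promptly, since the pellet starts redissolving as it cools, and let it soak in cold PBS before pipetting so that it doesn't end up stuck inside a tip. It's also worth putting a spare pellet on a blue light box and pulling a glowing thread from it, which makes the point that it's a liquid very nicely.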